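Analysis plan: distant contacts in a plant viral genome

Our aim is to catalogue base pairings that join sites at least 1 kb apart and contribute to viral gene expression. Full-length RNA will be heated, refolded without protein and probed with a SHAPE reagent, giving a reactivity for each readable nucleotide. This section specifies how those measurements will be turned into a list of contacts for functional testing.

Candidates will be pooled from two optimal structures, one computed with SHAPE restraints (slope 2.6, intercept −0.8 kcal/mol) and one without. Both runs will allow unlimited pairing distance and share all other settings.

The reason is that, in refolded, protein-free tomato bushy stunt virus RNA, the restrained model omits some functional long-range pairings, as do its suboptimal structures. This is partly because some are largely unformed in the sample, so the data favor models without them. We will treat such omissions as possible in our genome. The restrained model stays in the pool because it finds functional helices that thermodynamics alone misses. We expect only partial recovery from the unrestrained run, whose benefit rests on one known pairing and whose false-lead rate is unknown.

Reactivity may guide the order of testing, but no helix will be excluded for having a reactive strand or another predicted partner. For each candidate, we will disrupt each strand separately and combine the changes to restore pairing, retesting weak effects under competition. A contact will enter the catalogue when disruption impairs function and compensation restores it.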